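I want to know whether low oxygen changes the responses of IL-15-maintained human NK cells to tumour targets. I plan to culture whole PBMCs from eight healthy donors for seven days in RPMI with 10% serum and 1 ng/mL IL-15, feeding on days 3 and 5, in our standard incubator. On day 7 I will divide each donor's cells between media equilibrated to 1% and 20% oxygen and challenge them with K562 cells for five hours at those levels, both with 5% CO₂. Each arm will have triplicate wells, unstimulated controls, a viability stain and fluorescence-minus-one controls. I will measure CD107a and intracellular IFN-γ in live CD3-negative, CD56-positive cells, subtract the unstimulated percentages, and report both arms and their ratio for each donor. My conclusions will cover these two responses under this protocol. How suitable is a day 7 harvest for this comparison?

Seven days in 1 ng/mL IL-15 should leave me with viable, moderately primed NK cells, which is the population my question names. T cells in the PBMCs will compete for cytokine, but feeding on days 3 and 5 should limit depletion. The mixture will drift over the week, and NK frequency will differ between donors, changing the effective ratio of NK cells to targets. Since I split each donor's culture only on day 7, both oxygen arms inherit the same mixture and the same history.

Could the cells change enough to confuse my gate? IL-15 tends to raise CD56, blurring the bright and dim subsets, but I am counting them together. T cells that acquire CD56 are excluded by CD3, and dead cells by the viability stain. Shedding of CD16 after activation doesn't matter because I am not gating on it.

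The week in a standard incubator also means the cells will be adapted to high oxygen, and IL-15 priming may make them less sensitive to a short drop than fresh cells would be. That would matter if I were claiming something about resting blood NK cells or prolonged hypoxia in tumours. My claim covers an acute challenge of these maintained cells, so even a small difference would be a valid answer. Equilibrating the media beforehand means the five hours should not be spent largely waiting for oxygen to fall.

Priming might raise spontaneous degranulation, but each arm has its own unstimulated control. I would not expect this low dose to push every cell into responding to K562, so there should be room to see a change either way. A weak IFN-γ response could make a donor's ratio unstable, which will be apparent because I am reporting both arms too. Secretion of IFN-γ and reinternalisation of CD107a are matters for the usual transport inhibitors and antibody during the challenge, and would be the same issue on any harvest day.

I am fairly confident that nothing about the timing biases the paired comparison. Day 7 suits the question, and I will go ahead with it.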